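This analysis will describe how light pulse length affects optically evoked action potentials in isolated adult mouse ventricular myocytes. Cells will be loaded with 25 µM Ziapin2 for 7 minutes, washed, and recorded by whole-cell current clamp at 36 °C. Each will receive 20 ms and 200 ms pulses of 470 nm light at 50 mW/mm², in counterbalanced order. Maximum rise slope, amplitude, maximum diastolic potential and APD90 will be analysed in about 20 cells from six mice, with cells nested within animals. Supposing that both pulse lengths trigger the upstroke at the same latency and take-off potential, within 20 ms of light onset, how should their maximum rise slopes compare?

I begin with what the cell can tell apart. For the first 20 ms, the two pulses have the same wavelength and intensity, so they are the same stimulus. Maximum rise slope depends mainly on available sodium current and membrane capacitance, and it is reached within about a millisecond of take-off. With the same voltage history, latency and take-off potential, both should match. The extra 180 ms of light cannot affect an upstroke that has already happened.

I do wonder whether Ziapin2 disturbs channels simply by sitting in the membrane. It could slow the upstroke or prolong the action potential relative to untreated cells, and its added capacitance could also lower the slope. But each cell carries the same dye for both pulses, so that effect is shared. It would matter for a comparison with dye-free cells, but it cannot create a pulse-length difference here.

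Could a long pulse leave something behind for the next trial, such as unrelaxed dye or altered sodium channel availability? It would need to persist through the interval, and the matching latency and take-off argue against much carry-over. Counterbalancing further limits any order effect.

I therefore expect essentially the same maximum rise slope for 20 ms and 200 ms pulses, with paired differences scattered around zero. Any real effect of pulse length should appear later, in repolarisation, APD90 or the voltage after the action potential, once the two stimuli have diverged.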